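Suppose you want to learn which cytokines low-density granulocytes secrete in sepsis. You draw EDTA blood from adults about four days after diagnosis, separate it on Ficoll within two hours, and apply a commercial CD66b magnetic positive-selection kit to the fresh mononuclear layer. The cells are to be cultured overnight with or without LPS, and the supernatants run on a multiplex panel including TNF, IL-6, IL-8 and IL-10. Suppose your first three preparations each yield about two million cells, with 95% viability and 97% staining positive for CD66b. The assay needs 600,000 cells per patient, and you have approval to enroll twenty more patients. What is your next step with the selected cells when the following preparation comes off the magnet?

Two million cells leaves you about 1.4 million beyond what the assay needs, and viability is good. What remains open is whether the cytokines in the well will have come from granulocytes.

EDTA binds calcium and magnesium, which dampens activation, but washing and culture medium reverse that. Ficoll can stimulate cells slightly, and standing blood lets ordinary neutrophils become buoyant, but processing within two hours limits the damage. I would change neither step.

The selection antibody can cross-link CD66b, which is a signaling molecule, so it may raise baseline IL-8. Both culture conditions share that exposure, so the LPS comparison remains useful, provided you describe these as selected cells.

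The kit also supplies antibody-coated particles, which monocytes can bind through Fc receptors and swallow. Your gradient has concentrated monocytes in the very layer you are selecting from, and in sepsis they may carry adherent granulocytes or their membrane fragments. Such cells could both follow the magnet and stain for CD66b. Your 97% therefore rests on the same marker that captured the cells, and does not independently identify them.

That matters because monocytes can make far more TNF, IL-6 and IL-10 per cell than neutrophils do. Even the unstained 3% amounts to 18,000 cells per assay. If those are lymphocytes, they should contribute little after LPS, but if they are monocytes, they could supply much of your signal. Twenty more patients would simply repeat the error.

So when the next preparation comes off the magnet, take some surplus cells for a stained cytospin and a CD14 versus CD15 flow stain, keeping doublets in view. Look for granulocyte morphology, including immature forms, and count CD14-bright cells. Plate the 600,000 as planned, but freeze the supernatants and hold the multiplex and further enrollment until you know monocytes are well below one percent. I cannot tell from these numbers whether you have contamination, but I am confident that this afternoon's work is worth doing first.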